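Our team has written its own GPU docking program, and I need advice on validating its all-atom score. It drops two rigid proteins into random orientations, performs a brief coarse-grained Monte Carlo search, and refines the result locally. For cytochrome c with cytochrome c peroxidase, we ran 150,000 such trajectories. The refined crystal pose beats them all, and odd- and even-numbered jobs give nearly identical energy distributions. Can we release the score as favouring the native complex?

Replace the brief searches with replica exchange before refinement. Like random-start RosettaDock, your program can miss deeper false basins, and both job subsets can share that omission.

Tune three temperatures for your score, spanning mostly bound to mostly unbound with about 25% swap acceptance, and restrain drifting. Run four independent simulations, checking for repeated rebinding and shared, dense funnels. Refine all non-clashing poses from the two cooler levels identically to the native. Release provisionally only if sampling converges with the native clearly lowest. Any clearly deeper competitor means the score fails.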